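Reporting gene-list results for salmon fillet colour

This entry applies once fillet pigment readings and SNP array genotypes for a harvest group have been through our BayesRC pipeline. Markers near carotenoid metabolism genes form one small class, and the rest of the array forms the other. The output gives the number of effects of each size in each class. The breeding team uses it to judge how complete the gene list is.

1. Withhold judgement on outside counts. Even with a complete list, linked outside markers can absorb hundreds or thousands of tiny effects.
2. Simulate phenotypes on the group's genotypes, matching heritability, sample size and classes, because this leakage varies greatly between datasets.
3. Start with every causal variant inside, then shift increasing fractions outside. Refit replicates to see what each truth produces.
4. Report all scenarios matching the real counts, since several may fit. An all-inside match leaves completeness unresolved.
5. Discount outside effects only if simulated leakage is substantial, because they may be real.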